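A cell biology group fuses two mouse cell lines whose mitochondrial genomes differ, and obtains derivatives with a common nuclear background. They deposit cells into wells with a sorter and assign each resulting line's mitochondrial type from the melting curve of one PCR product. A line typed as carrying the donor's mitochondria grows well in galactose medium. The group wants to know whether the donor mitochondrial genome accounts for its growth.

Data like these arise when fusion brings two parental genomes together and a short marker is used to label each descendant. A sorted well may receive two cells, and even one cell can retain both mitochondrial types.

**1. Why is a donor-type melting curve insufficient?**
Unequal amplification or overlapping curves can mask the other type. The assay also ignores mutations outside its amplicon. Either could influence growth, and prolonged culture in galactose can enrich an initially rare population.

**2. What should the group measure first?**
They should sequence the whole mitochondrial genome from the tested passage and both parental lines. Reads supporting both parents at several sites indicate mixture, and changes absent from both parents are additional candidate causes. Sensitivity varies between assays, so they should measure theirs with known blends of parental DNA.

**3. What would justify crediting the donor genome?**
They should reclone the line, then sequence and assay several subclones. Because these share their founder's mutations, including nuclear ones, lines from separate fusions are needed too. Growth should consistently follow the verified mitochondrial type when compared with matched lines carrying the other type.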